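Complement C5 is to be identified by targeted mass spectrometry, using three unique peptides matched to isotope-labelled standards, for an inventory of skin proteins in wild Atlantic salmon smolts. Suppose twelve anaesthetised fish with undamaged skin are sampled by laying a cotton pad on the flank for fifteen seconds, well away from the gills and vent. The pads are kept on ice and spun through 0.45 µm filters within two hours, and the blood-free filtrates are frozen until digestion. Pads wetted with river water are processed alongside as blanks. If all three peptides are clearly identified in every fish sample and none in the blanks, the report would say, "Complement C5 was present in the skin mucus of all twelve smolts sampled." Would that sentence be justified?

Let's see where a true C5 signal could come from, and whether any of those routes would make the sentence wrong. Targeted identification works when the peptides belong to only one protein and the native signal matches a standard in retention time and fragmentation. Mucus is a messier background than plasma, but interference would have to imitate three unique peptides at once, which is hardly credible. Labelled standards can carry a little unlabelled peptide, but that would also appear in blanks processed the same way. Those blanks likewise speak against river water, cotton and reagents as sources, and carryover is a poor explanation for twelve clear positives with no positive blank.

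Then there is blood, where C5 is plentiful enough for a small leak to matter. Sampling that involves scraping or squeezing could cause one. Here, though, a pad rests for fifteen seconds on undamaged skin, away from the gills and vent, and the filtrates are blood-free. Plasma protein might reach the surface naturally through the epidermis, but it would then be a real constituent of the mucus. The sentence says nothing about where it was made.

What about the surface itself? Unlike our skin, a fish's has living cells right at the outside, so the pad could lift a few. They are kept cold and filtered out before freezing, which limits release of their contents. Some leakage is possible, but C5 is a secreted protein, and shed cells and their contents are a normal part of mucus anyway. That doesn't undermine an inventory of this kind.

Could the protein change during those two hours? Complement can be cleaved, and mucus contains proteases, so the peptides might come partly from fragments. That would matter for a claim of intact or active C5, but protein identification in an inventory doesn't imply either. Losses on the cotton or filter could only hide C5, and we are supposing it was found every time. Nor does the wording reach beyond these twelve fish or say how much was there.

So none of these possibilities changes the reading. With that result the sentence would be justified, and I would report it as written.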